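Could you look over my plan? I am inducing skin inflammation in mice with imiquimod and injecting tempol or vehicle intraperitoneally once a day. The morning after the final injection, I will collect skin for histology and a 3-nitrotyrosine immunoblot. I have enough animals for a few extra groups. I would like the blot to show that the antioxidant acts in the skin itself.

Collect the skin for your blot about 30 minutes after an injection. Tempol lowers 3-nitrotyrosine quickly, but the signal returns to diseased levels by 24 hours, even when pathology improves, so a next-morning harvest could miss the whole effect.

Use your extra animals as tempol and vehicle groups for this early collection. Stagger their last injections to give every mouse the same interval, and snap-freeze the skin immediately after euthanasia. Report the interval with the result. Thirty minutes rests on limited evidence, so add intermediate times if you need to know how long suppression lasts.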